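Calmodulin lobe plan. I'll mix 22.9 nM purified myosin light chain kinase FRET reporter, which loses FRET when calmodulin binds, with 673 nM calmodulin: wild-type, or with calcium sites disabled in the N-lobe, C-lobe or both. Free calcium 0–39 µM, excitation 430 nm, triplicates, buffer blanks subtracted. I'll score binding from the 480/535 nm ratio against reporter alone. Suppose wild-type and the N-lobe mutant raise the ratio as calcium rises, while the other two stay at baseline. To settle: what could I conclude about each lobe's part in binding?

Let's start with the signal. Binding lowers FRET, so 480/535 rises, and the two proteins that respond both have working C-lobe calcium sites.

Could the C-lobe mutant bind silently? We would need it to occupy much of the reporter while leaving the fluorophores essentially undisturbed. Yet the N-lobe mutant shows that one calcium-loaded lobe can give a signal, and the C-lobe normally provides the stronger anchor on this kinase's target sequence. Weak N-lobe contact remains possible, but failure to bind well is the simpler reading. We have roughly thirtyfold excess calmodulin, and 39 µM calcium should substantially load an intact N-lobe.

What else could our ingredients do? Calcium added to a chelator can release protons, and acid or chloride can dim the yellow acceptor, mimicking binding. Tube and well surfaces can take up dilute reporter, while added protein can block that loss. But the ratio largely cancels reporter loss, and the flat double mutant has the same buffer, calcium, surfaces, illumination and protein load. Any such effect big enough to explain the rise would appear there too. Unlabelled calmodulin itself contributes essentially no fluorescence at 430 nm excitation.

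So we can conclude that calcium binding to the C-lobe is necessary for the binding this reporter detects, and is enough without functional N-lobe sites. Calcium binding to the N-lobe is neither required nor sufficient at these concentrations. The disabled N-lobe is still physically present, so it may contribute contacts, and its calcium sites may still matter for affinity or kinase activation.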